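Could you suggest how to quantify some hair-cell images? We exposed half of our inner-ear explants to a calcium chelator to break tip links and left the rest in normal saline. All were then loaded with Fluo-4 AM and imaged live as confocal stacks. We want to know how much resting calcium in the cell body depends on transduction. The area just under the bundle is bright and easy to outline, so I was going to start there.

Measure the lower half of each cell body instead. The bright area beneath the cuticular plate is packed with mitochondria and vesicles that appear to trap AM-loaded dye. It stays bright when transduction stops, even after brief room-temperature loading.

That signal hides the decrease. If a fraction f of control fluorescence is trapped and the true cytosolic ratio is r, you measure f + (1 − f)r. With half trapped, a real 50% drop looks like 25%.

1. Check that the somata are unsaturated, and reslice along each cell's long axis.
2. Plot intensity from bundle to base in several cells per group to see where the puncta end.
3. Draw a box from halfway down the soma to just inside the basal pole. If puncta reach further, lower the top edge in every group.
4. Exclude extremely bright, extruding cells and those with splayed bundles.
5. Divide mean box intensity by the matched control mean, and score bundles separately.

Basal fluorescence may roughly halve, but that expectation comes from chick cochlea. Report your result as an uncalibrated fluorescence ratio.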